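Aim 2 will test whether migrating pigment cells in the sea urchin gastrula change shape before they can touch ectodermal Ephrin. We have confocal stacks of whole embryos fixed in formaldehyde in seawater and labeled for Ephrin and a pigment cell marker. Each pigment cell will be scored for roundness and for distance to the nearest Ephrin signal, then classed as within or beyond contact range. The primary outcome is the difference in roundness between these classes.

Ordinarily we would measure the existing stacks, but this could misclassify cells up to 15 µm from the ectoderm. Most Ephrin signal lies on thin basal projections, called cytonemes, which routine formaldehyde and methanol fail to preserve, although the ectoderm still stains convincingly. We will therefore drain fresh embryos and fix them for 20 minutes in formaldehyde in PEM, a cytoskeleton-stabilizing buffer of PIPES, EGTA and magnesium. Because the supporting evidence is qualitative, we will confirm with phalloidin that projections survive, and check that our marker tolerates PEM. Distances will then be measured to the nearest Ephrin-positive projection or cell body.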